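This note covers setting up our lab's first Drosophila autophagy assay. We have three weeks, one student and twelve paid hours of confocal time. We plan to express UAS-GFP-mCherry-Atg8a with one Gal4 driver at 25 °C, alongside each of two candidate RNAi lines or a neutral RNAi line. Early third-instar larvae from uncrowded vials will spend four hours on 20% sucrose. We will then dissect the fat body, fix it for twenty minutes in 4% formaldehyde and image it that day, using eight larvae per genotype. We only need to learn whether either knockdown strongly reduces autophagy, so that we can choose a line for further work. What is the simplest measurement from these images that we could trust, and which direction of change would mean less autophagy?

The obvious measurement is the fraction of puncta that are red only, since acid quenches GFP in autolysosomes. But a knockdown that prevents autophagosome formation could leave very few puncta with a normal red-only fraction. Fixation also collapses pH gradients, so some GFP may recover. That makes the ratio a fragile primary measure.

Total mCherry puncta are more robust, because mCherry persists in lysosomes and four hours of starvation normally induces a strong response in early third-instar fat body. Could they mislead you? Dilution of Gal4 is covered by your neutral RNAi, and differences in cell size are handled by dividing by area. The real exception is a block in fusion or degradation, which could leave abundant puncta despite reduced autophagy. Those should be conspicuously green as well as red, as should reporter aggregates, so your images already contain the check.

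Microscope time is adequate. Three genotypes of eight larvae make 24 animals, and 720 minutes divided by 24 gives 30 minutes each. Assuming three minutes per field, three fields take nine minutes, so even threefold slower imaging would just fit. Book sessions on dissection days and include every genotype in each.

I would measure the percentage of cytoplasmic area occupied by mCherry puncta, in single optical sections at the level of the nuclei. Use identical unsaturated settings and one threshold on coded images, and average three fields to give one value per larva. A lower value than the starved neutral control means less autophagy. I am fairly confident that this will reveal a strong knockdown, though it may miss a modest one.

Take two precautions. Include a few fed control larvae to confirm that starvation worked, and inspect the GFP channel before rejecting a line, since many more double-positive puncta than in controls would suggest a late block.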